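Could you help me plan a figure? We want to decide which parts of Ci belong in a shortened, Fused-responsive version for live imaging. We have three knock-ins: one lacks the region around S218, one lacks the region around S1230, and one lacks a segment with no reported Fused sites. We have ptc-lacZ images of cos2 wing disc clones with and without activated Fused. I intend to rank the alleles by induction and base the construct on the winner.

That ranking could reject constructs that respond well in normal cells. Without Cos2, Fused strongly activates intact Ci, but losing a site cluster usually abolishes or reverses the response, even in deletions that are hyperactive with Cos2. Expect your first two alleles to fall or stay flat, whatever sites they retain. The third may rise, unless it is already near maximal.

1. Recheck every deletion against all reported sites, including S286/T294 and S1382.
2. Use each allele as the only Ci, alongside dose-matched wild type.
3. Make smo and smo cos2 clones, each with and without activated Fused. Divide clone intensity by wild-type border intensity from the same experiment, subtract the no-Fused activity, and test two-sided.
4. Verify that wild type rises without Cos2, and stain full-length Ci and Engrailed to check abundance and saturation.
5. Compare each allele's border with and without Fused kinase activity.

Choose your construct from the border and Cos2-present results. The reversal has limited support, from membrane-tethered Fused, and should not be assumed for normal border signaling.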